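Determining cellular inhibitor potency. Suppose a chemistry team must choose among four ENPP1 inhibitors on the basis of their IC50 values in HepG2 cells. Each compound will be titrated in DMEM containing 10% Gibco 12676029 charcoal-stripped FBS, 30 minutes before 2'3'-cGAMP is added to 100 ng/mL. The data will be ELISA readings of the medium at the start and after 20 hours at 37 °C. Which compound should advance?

Begin by diluting fully inhibited samples as though all the cGAMP remains. The dilution factor is the input concentration divided by the standard curve midpoint, so a midpoint of 2 ng/mL calls for 1:50. Read vehicle and partly inhibited wells at smaller dilutions too, since active ENPP1 depletes them.

In this serum, cGAMP persists overnight on HepG2 cells whose ENPP1 is blocked. An analyst who allows for heavy destruction by serum will dilute too little and push the best-protected samples beyond the assay's range. That clips the upper plateau and distorts the IC50. Adding a background inhibitor to protect the substrate suppresses the very activity being titrated.

Persistence is not established for every lot. Incubate cGAMP under assay conditions in replicate wells without cells or inhibitor, with and without serum. Loss only with serum calls for another lot, whereas loss without serum calls for checking handling and the ELISA. If both stay within replicate scatter of time zero, accept the lot and rank the compounds using in-range, dilution-corrected readings.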